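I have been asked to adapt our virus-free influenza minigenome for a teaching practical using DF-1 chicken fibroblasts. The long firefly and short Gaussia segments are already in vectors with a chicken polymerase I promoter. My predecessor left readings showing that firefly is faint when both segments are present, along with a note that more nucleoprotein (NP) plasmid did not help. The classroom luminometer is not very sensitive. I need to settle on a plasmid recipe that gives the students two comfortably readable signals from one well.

The note tempts me to leave NP where it is and add polymerase. But it only tells me that NP was sufficient at the old polymerase dose. With more polymerase it might not be, and expression could drop, with the long firefly segment hit hardest. My leading candidate should be a proportional increase in all three polymerase subunits and NP.

That expectation comes from limited work in human cells, and the NP-shortage explanation is unproven. Chicken cells could behave differently, so I need a pilot.

I will make four recipes: the inherited one, triple NP, triple polymerase and triple everything. Empty vector will keep the DNA total identical. Each gets firefly only, Gaussia only and the pair, which makes twelve combinations, all in triplicate. I will add background wells without PB1 and, if I can, a control driven by a cellular polymerase.

What the students need is light. So my first calculation will be each raw reading divided by the same reading under the inherited recipe. The deciding number is firefly in the paired wells. If that has not gone up, I have rescued nothing.

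I also want to describe the competition, so for each recipe I will calculate R = (paired firefly / paired Gaussia) / (solo firefly / solo Gaussia). Anything under one means Gaussia is favoured. I must read all four inputs whenever R improves, because a collapse in solo firefly could flatter the very recipe that the classroom instrument cannot read. Near background, I will not trust R at all.

If the triple-polymerase wells come out dim, I should resist discarding them. I will judge the transfection by the inherited-recipe wells, the triplicates and the independent control. Gaussia is a competitor, so it cannot tell me that.

Finally, I will repeat the pilot on the classroom luminometer and put those raw ranges in the handout, without extrapolating anything from R.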